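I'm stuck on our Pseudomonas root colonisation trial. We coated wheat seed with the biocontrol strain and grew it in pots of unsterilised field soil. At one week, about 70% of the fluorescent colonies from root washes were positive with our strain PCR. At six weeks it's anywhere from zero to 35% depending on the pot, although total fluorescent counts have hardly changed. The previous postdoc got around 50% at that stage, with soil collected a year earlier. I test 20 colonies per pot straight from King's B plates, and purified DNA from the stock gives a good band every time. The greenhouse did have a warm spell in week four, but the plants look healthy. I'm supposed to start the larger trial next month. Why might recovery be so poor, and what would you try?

Most likely native pseudomonads are replacing your strain as the roots grow away from the seed. That is common in field soil and fits the steady total counts, but your assay may be exaggerating the drop. I'd consider these causes, in order.

1. This soil batch may be more competitive. Compare it with fresh soil and an autoclaved portion, where good persistence only after autoclaving points to competition. Check that seed carries about 10^7 to 10^8 CFU at sowing, and try a booster drench at two weeks.
2. Twenty colonies is too few. A true share of 15% readily gives one to six positives, explaining much of your spread, though not an average well below 50%. Measure CFU per gram of root using a rifampicin resistant derivative on King's B with 100 µg/ml rifampicin, after checking that it grows like the parent. Strain specific qPCR is better if you can't mark it.
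3. Colony PCR may be missing positives, since purified DNA doesn't control for lysis or inhibition. Boil a speck of colony in 50 µl of water for ten minutes, spin, and use 1 µl.
4. The warm spell may have reduced survival without harming the plants. See whether the worst pots sat in the hottest or driest positions, then randomise pots and water by weight.

Start with the PCR because it takes a day. Retest about 20 negatives as boiled lysates with both strain and 16S primers, alongside a stock colony from King's B. If they amplify only with 16S and the stock colony works, the decline is real.

Sow the soil and drench comparison this week, with six pots per treatment plus uninoculated controls, and sample at one and three weeks for an early steer. Plate upper roots and tips separately, because seed inoculants often stay near the crown.

If the strain holds around 10^5 CFU per gram, I'd go ahead, as that is often enough for biocontrol. Otherwise, include a drench arm in the larger trial.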